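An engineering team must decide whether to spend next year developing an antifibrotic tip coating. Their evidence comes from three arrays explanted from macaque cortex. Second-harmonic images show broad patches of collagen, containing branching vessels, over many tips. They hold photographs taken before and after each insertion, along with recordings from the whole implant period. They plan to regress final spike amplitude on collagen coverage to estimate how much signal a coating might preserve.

**Why might this regression mislead them?**

Coverage may include normal pia pulled off at explantation. Counting it as scar distorts the estimated benefit of preventing fibrosis.

**What should they do first?**

They should trace vessels in the tip-facing view, mirror the traces, and overlay them on each pre-insertion photograph at the array's position. Matching paths indicate pia, which they should remove from fibrosis scores.

**Does pia on a tip mean insertion failed?**

It need not. Large spikes on that electrode in late sessions support penetration, with pia displaced afterwards. Poor recordings cannot decide it.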